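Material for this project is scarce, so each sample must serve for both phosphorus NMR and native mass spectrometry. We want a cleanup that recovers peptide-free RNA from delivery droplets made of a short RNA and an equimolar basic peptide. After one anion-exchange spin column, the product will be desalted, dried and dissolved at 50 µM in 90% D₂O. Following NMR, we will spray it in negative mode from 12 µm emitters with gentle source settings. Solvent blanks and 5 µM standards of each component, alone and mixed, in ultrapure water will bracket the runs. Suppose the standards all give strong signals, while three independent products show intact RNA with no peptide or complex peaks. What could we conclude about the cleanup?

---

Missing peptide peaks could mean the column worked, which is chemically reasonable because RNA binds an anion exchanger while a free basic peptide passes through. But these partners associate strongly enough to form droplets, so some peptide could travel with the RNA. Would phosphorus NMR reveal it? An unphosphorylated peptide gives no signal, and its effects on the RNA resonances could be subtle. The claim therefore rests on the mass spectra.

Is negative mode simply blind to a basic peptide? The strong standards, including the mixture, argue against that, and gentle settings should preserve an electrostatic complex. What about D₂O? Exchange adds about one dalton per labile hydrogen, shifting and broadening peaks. A wider mass search would handle that. Yet can I assume the solvent changes nothing else, when the mixed standard is never sprayed from it? I cannot, because the products differ from that standard in solvent as well as in having passed through the column.

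Whether the mismatch matters is something only measurement could have revealed. In negative mode, with wide tips and little activation, heavy water can remove nearly all of a peptide's signal and leave RNA largely untouched. Sodium adducts are probably responsible, though the mechanism is unsettled and the evidence is narrow. An entirely unpurified mixture might thus pass for pure RNA, however often it was repeated.

The result would establish recovery of intact RNA, and I am quite sure it would not establish peptide removal. I would reserve a little of each product before adding D₂O and spray it from H₂O, including a portion spiked at the acceptable carryover limit. Spraying the equimolar standard once from 90% D₂O would show whether the solvent hides this peptide, without spending any product.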